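A gene database screen is meant to tell you which bacteria carry a gene. Yet in Yersinia enterocolitica it can miss the marker ail in every carrier, probably because the stored version is too different to match.

Food laboratories tracing Listeria use PCR to choose isolates worth sequencing. Some members of the wanted clone lack the marker gene, so discarding negatives discards true matches. Both tests mistake an unfamiliar version for absence.

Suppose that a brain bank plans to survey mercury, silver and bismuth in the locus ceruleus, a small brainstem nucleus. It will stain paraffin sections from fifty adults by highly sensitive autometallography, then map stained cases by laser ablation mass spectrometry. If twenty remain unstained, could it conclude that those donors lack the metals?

Once again a narrow test guards the door, and variants that it cannot recognise go uncounted. Reactive inorganic deposits are this stain's marker, and donors carrying only other forms are the discarded matches, so prevalence will read low.

Limited evidence suggests that half or more of unstained cases show metal by ablation, most often silver. Chemistry probably matters more here than sensitivity. Reversing the order won't help, because ablation overlooks sparse deposits. The bank should apply both methods to adjacent sections from all fifty. Even when both are positive, it should credit grains to silver only if they vanish after a silver-removing potassium cyanide pretreatment, performed with proper safeguards.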